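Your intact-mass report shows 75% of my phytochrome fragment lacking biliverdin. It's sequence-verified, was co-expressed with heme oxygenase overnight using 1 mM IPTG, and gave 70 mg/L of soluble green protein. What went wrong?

Most likely the cells made phytochrome faster than they could make biliverdin. Strong induction and 70 mg/L can easily outrun the heme supply, and 25% loading is enough to look green.

First take an absorbance spectrum and compare the ratio of the red band (near 700 nm) to A280 with that of the loaded protein. About a quarter of the expected ratio confirms low occupancy. A nearly normal ratio suggests that biliverdin is bound noncovalently and lost during denaturing MS. In that case, check that your fragment includes the attachment cysteine, and allow longer for attachment with 1 mM TCEP present.

You can probably rescue this batch, since bacteriophytochromes attach biliverdin themselves. Add a two- to threefold molar excess from a DMSO stock at about pH 8, and incubate in the dark for one to two hours at room temperature or overnight at 4 °C. Desalt, then repeat the spectrum and mass. Try an aliquot first, as a rising ratio also confirms the diagnosis.

Next time, use about 0.1 mM IPTG at 16 to 18 °C and add 0.5 mM 5-aminolevulinic acid to boost heme synthesis. If heme oxygenase has a separately controlled promoter, induce it an hour earlier. Should loading remain low, add biliverdin to the cleared lysate before purification.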